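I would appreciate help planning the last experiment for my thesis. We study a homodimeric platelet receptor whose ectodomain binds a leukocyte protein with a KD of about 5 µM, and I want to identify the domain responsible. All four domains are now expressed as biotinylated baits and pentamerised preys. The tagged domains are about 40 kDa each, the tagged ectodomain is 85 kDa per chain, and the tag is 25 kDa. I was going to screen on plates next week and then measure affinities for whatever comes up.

Screening on plates and following up only the hits can throw away the right domain. A fragment of a homodimer may be silent as both bait and prey while binding almost normally by surface plasmon resonance (SPR). This rests on little evidence and the cause is unsettled, so check directly by booking SPR time for all four.

1. On streptavidin chips, capture 150 response units of tag, 240 of each domain and 510 of ectodomain. These are molar equivalents.
2. Gel-filter monomeric leukocyte protein, then immediately inject 0.5 to 50 µM at 20 µl/min.
3. Subtract the tag response and fit plateaus to R = Rmax × C / (KD + C), where C is concentration. Measure dissociation at 100 µl/min.
4. Retest negatives at higher density with a matched reference, and repeat with independent preparations.

A domain that binds specifically and saturably with near-intact affinity carries the main site, whatever its wells showed. That would not prove dimerisation unnecessary. If all four fail on the chip too, examine folding and oligomeric state before making adjacent pairs or forced dimers.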